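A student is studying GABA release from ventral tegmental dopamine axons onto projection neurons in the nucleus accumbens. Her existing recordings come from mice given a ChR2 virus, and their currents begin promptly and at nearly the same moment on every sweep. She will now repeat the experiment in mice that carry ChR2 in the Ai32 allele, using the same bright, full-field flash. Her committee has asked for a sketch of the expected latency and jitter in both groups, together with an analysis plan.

**Question 1. What should her sketch show?**

The latency panel should place the Ai32 points higher. The jitter panel should show two low, overlapping clusters at the same height.

Raising both measures is the natural mistake. Axons with less ChR2 presumably need longer to reach threshold, but a strong flash can still fire them on a dependable schedule. If every latency L gains the same delay c, the mean gains c too, so each sweep's distance from the mean is unchanged. Thus SD(L + c) = SD(L). Summation across many axons probably steadies the onset further.

**Question 2. How should she collect and analyse the data?**

She should treat both groups alike, using 1 ms blue flashes at about 5 mW/mm² every 30 seconds, a bath at 32–34°C, and blockers of ionotropic glutamate and GABA-B receptors. She should time each current from the start of the flash, sweep by sweep, because an average conceals trial-to-trial differences. Each cell then contributes a mean latency and a standard deviation, which is its jitter.

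After plotting latency against sweep number to exclude drift, she should run one Mann–Whitney test on the means and another on the standard deviations, with confidence intervals for both. Pilot cells will give her the size of the offset. The two sets of latencies should remain separate.

**Question 3. Suppose the Ai32 currents are late but precise. Has she recruited an extra synapse?**

The delay does not show that. She should compare it with a known monosynaptic connection that also uses Ai32. Similar latency and low jitter would support a direct input. Failures or variable onsets would justify changing the light power and considering an indirect pathway.

Equal jitter rests on limited evidence, so her intervals matter. She should not assume it for weak light, sparse inputs or different opsins.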